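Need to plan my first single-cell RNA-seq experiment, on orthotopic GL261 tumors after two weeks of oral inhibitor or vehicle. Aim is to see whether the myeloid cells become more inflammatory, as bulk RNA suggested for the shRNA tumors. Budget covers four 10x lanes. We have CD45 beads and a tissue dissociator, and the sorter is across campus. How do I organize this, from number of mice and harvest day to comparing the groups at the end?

I'd use eight mice, four per arm, with one hashtagged vehicle and one treated sample in each lane, so treatment isn't confounded with lane. Implant six per arm to allow for losses, randomize by imaging around day 7, and harvest around day 21, at a fixed interval after dosing. Start earlier if your controls usually reach endpoint by then.

Perfuse with cold PBS, dissect the tumor and dissociate briefly, ideally with transcription and translation inhibitors, because warm digestion induces inflammatory genes in myeloid cells. Remove myelin, enrich with your CD45 beads, then Fc block, hashtag and wash well. Rehearse on a spare tumor, using the sorter only if viability stays below about 80% or debris persists.

Target 10,000 cells per lane and 30,000 to 50,000 reads per cell. If hashing fails in rehearsal, run two independent pools per arm, accepting weaker statistics.

Annotate microglia, monocytes, macrophages and dendritic cells separately. Compare their proportions per mouse, then run pseudobulk DESeq2 or edgeR within each population, testing your shRNA signature as a predefined gene set. This distinguishes altered cell states from altered composition, which bulk RNA couldn't. Save some unenriched cells for flow counts and a tumor piece to confirm target inhibition. Unlike the shRNA, the drug also reaches leukocytes and may reduce their numbers. That varies by compound and model, so check CD45+ cells per milligram, since sequencing equal cell numbers hides an overall loss.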